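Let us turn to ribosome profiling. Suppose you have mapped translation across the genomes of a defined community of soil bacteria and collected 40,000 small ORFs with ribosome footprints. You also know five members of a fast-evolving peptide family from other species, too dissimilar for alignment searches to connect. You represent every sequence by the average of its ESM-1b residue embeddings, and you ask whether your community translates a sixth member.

Footprints supplied your list, but you still face a genome-sized crowd. If you rank it by cosine, all five queries can pass over the real relative, so finding nothing hardly demonstrates absence. Instead, take the vectors exactly as they come, subtract query from candidate, and add up the absolute differences. That is Manhattan distance, and the lowest totals are your leads. Euclidean works too, provided you never normalize. Not every laboratory sees this advantage, so test it yourselves: hidden among all 40,000, each known peptide should bring another into its top five.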